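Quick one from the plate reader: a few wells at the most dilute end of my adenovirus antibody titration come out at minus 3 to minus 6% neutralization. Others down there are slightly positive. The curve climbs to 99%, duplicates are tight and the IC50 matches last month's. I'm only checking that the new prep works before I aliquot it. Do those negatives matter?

No, those negatives don't matter, so go ahead and aliquot. At the dilute end there is too little antibody to do anything, and those wells are effectively extra virus-only controls. Some will read a little above the control average and some a little below. Minus 6% just means that a well gave 106% of the control signal, which is well within normal scatter for a cell-based assay.

With values on both sides of zero, tight duplicates, a curve reaching 99% and an IC50 matching last month's, the prep has passed and there's no need to repeat it.

Leave the negative values in when you fit the curve, since setting them to zero nudges the baseline upward. Make the aliquots single-use, and record today's IC50 with the prep date and concentration so you have a benchmark for the next batch.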